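A protein chemist would assume that an additive has prevented freezing damage if light scattering stays flat after thawing. Yet I read that a small dose can merely stop existing clumps from growing, with nearly all the protein already insoluble. Only measuring what stays dissolved after centrifugation shows the loss.

My other reading concerned bacterial spores given a plasmid encoding a fluorescent tag. Nearly all keep its drug resistance, but many stay dark, for reasons unknown. Glowing also requires the tag to be made, matured and attached. In both cases, passing an easy test gets mistaken for passing a harder one.

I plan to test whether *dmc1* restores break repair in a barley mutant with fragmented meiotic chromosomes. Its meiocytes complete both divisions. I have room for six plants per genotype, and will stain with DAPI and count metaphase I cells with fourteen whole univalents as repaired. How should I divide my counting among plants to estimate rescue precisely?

Before dividing anything, I notice that my count substitutes appearance for soundness. Such substitutes flatter a treatment, because things can look right while failing a later demand. The whole univalent is my flat trace or resistant spore, and surviving the separation of sisters is the harder test. Extra replicates could just give me a precise overestimate.

In Arabidopsis, intact-looking univalents can conceal breaks, probably because cohesion holds the pieces against the sister chromatid. I can only suspect this in barley, so I'll spend my effort where it would show. I'll score at least 50 cells per genotype at anaphase II to early telophase II, spread over the six plants, including wild type and both single mutants. Each plant is one replicate, and meiosis I gets a separate tally. I'll claim repair only if breaks demonstrably form and late fragmentation stays near the *dmc1* level, then check grain set against *dmc1*.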